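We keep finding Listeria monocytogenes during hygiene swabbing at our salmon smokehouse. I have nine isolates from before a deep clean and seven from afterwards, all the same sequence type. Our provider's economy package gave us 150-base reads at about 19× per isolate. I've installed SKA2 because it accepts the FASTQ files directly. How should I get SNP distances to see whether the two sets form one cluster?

The figure that stands out is 19×. At k=31, it gives you k-mer coverage of about 15 at most, before any k-mer with a base under Q20 is rejected. Many real k-mers will miss the default minimum count of 5, taking their SNPs with them. Distinct populations could look like one that survived cleaning.

Start with `ska cov` at k=31, covering both sets and your lowest-depth files. Look over the fit and proposed cutoff, and consider the histogram's low point between errors and real sequence, which retains more variants. Pass your choice to `ska build` as `--min-count`, using the same k. I would expect 3.

Use `ska nk` to check for about three million split k-mers per isolate. A marked shortage suggests dropout, while extras suggest errors or contamination. Run `ska distance`, read the missing sites beside each before-and-after distance, and rebuild at nearby thresholds. If the grouping won't settle, buy more depth.

Quote depth and threshold with your answer. Even then, expect to overlook about one SNP in ten and occasionally call a false one.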